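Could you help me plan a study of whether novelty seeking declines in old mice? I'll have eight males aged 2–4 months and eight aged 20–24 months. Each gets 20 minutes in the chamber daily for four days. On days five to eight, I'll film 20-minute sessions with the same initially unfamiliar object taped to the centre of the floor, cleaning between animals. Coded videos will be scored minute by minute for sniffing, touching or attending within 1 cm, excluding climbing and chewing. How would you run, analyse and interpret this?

I first wonder whether old mice might simply avoid the centre more. By day five, though, each has had 80 minutes in the chamber, so wariness should be much reduced. Explaining a large deficit would require persistent avoidance, which I could see by filming day four. Slower walking matters little: crossing roughly 20 cm at 5 rather than 10 cm per second costs two seconds per approach.

What runs out fastest is novelty. I'd roughly expect tens of seconds of investigation, concentrated in the first few minutes, against 4,800 seconds filmed. Pooling everything could dilute an age difference, but minute-by-minute scoring preserves it.

I'd run it as planned, under dim light at a consistent hour, with ages interleaved and the object cleaned too. I'd prespecify investigation during the first five minutes of day five as the main outcome, reporting approach latency, distance travelled and day-four centre time alongside. I'd then model age, minute and day, with mouse as a random effect, treating days six to eight as habituation to the object.

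Less early investigation in old mice, with comparable baseline centre use and a gap that narrows with familiarity, would support reduced novelty seeking in aged males. Eight per group reliably detects only large differences, roughly 1.5 standard deviations, so a null result would leave a modest decline open.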